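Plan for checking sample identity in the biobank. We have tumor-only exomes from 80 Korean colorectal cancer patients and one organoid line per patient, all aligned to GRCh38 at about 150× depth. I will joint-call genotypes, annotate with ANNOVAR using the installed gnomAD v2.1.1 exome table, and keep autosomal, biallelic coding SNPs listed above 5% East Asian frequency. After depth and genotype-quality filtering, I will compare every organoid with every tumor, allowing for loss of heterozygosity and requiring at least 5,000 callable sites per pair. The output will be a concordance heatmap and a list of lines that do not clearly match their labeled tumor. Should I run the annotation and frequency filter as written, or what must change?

The first quantity to establish is the supply of markers. An East Asian frequency cutoff of 5% should leave roughly 20,000 autosomal coding SNPs across the cohort. At 150×, most captured sites will pass depth and quality filters, and even losing half would leave twice the required 5,000. The frequencies rest on about 9,000 East Asian individuals, so sampling error near the cutoff is a fraction of a percentage point. Korean frequencies differ too little to exhaust the panel.

The genome build could remove far more. Although gnomAD v2.1.1 is native to GRCh37, ANNOVAR distributes a lifted hg38 table and selects the file by the requested build. An ordinary hg38 run therefore uses compatible coordinates or reports a missing file. If GRCh37 coordinates were forced onto these calls, nearly all position and allele matches would disappear, and pairs would fail the 5,000-site requirement. That mistake could not quietly produce a convincing heatmap. Liftover losses themselves are small against the available surplus.

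Next comes the separation between matches and mismatches. Unrelated people should share genotypes at roughly 50–65% of such sites, whereas true pairs should exceed about 95% once loss of heterozygosity is allowed for. That allowance also raises unrelated scores, but unrelated pairs still carry hundreds of opposite homozygotes, compared with very few in true pairs. Sampling noise is around one percentage point. Even a hypermutated tumor, with a few thousand mutations across 35 Mb, will hit only a handful of panel sites. The 6,320 off-label comparisons also show the background directly.

Run the annotation and frequency filter as written. It is very likely to leave ample markers to distinguish matching lines from mislabeled ones, and nothing needs to change.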